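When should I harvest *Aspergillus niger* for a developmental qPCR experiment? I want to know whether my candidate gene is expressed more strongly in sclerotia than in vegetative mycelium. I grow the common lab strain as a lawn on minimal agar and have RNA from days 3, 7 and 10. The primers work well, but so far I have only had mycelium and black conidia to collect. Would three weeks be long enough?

Waiting is unlikely to help, because that strain makes essentially no sclerotia on ordinary media. Switch to malt extract agar containing 10 mL Triton X-100 per litre (1% v/v). You must change the base too, as the detergent fails to induce on minimal or complete medium. Replace the lawn with 25–100 conidia per 9 cm plate, incubate at 30°C, and look along colony margins on day 6. Collect your comparison mycelium from those same plates so that both tissues have met detergent, and describe the samples as Triton-induced sclerotia.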